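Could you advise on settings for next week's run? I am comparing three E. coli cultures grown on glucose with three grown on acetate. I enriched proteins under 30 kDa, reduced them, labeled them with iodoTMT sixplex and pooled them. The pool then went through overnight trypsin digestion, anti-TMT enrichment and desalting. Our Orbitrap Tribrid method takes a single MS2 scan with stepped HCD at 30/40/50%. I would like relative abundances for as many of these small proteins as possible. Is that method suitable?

Keep your single stepped HCD scan and run the samples as planned. Reporter yield becomes a serious problem when iodoTMT-labeled proteoforms are fragmented intact, because they need much more energy to release reporters than to produce sequence ions. That situation calls for separate identification and quantification scans. Your pool was digested with trypsin, so your precursors are peptides, which normally provide both kinds of ion in one stepped scan. An extra scan at very high energy would mostly cost you cycle time.

Use your usual narrow peptide isolation window, and make sure the scan range includes the reporters at m/z 126–131. Search with tryptic specificity and iodoTMT on cysteine, then filter to a 1% false discovery rate. Apply the reagent lot's isotope corrections and remove spectra with weak reporters or heavy co-isolation. Normalize the channels, summarize labeled peptides by protein, and compare glucose with acetate using the cultures as replicates. Your routine quality check should show all six channels for most labeled peptides.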